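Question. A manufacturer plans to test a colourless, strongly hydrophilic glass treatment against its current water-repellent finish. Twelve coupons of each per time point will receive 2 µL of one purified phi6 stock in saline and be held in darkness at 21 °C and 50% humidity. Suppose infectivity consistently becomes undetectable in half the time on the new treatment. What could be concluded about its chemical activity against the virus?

Model answer. Chance is an obvious concern, but a consistent difference across twelve replicates makes it unlikely. The weakness is that the treatment alters the area over which the dose lands. Fixing a total does not fix its local concentration, and a response to concentration can be misassigned to the treatment.

Here the new surface spreads the phage more thinly. Sparse deposits lose detectable infectivity sooner, by enough to account for a twofold difference. An inert treatment could therefore be advertised as virucidal, and no chemical activity has been shown.

Persistence depends strongly on infectious units per wetted area, which should be calculated as concentration × volume / footprint and then matched. The manufacturer should apply equal doses and volumes to equal marked areas, verifying that the liquid stays there, or else scale concentration to footprint and report doses and drying times. Both finishes should also be tested at a tenfold lower density. An effect beyond spreading is supported only if the new treatment still shortens survival at equal density.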